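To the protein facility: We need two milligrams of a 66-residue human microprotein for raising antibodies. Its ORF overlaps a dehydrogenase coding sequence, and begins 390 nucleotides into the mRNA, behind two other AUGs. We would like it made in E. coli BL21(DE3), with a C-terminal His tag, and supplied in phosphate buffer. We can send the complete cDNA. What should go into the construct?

Taking an ORF from the interior of a transcript raises the question of whether its start needs anything that gets left behind. In human cells, it can. Ribosomes travelling from the cap may overshoot an internal ORF that retains only its Kozak context, and for unknown reasons the native leader can improve output despite its extra AUGs.

That failure requires ribosomes that find their start by scanning from the cap, and your host doesn't initiate that way. In E. coli, the vector's Shine–Dalgarno sequence positions the ribosome directly at the adjacent start codon. There is no scanning defect for the human leader to correct.

We will therefore use the 66 codons alone, optimised for E. coli, in our standard T7 vector. The start will sit at the usual distance from the ribosome-binding site, with the His tag in frame, and we'll induce and purify as normal.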